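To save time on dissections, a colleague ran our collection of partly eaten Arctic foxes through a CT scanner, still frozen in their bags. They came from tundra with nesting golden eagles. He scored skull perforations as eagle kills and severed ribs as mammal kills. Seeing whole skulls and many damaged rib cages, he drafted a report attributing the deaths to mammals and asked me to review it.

The scans cannot support that conclusion. Eagles can kill Arctic foxes without piercing the skull and sever ribs while feeding, and routine CT can miss feathers and bruising.

Thaw the heads and open the mouths first, since feathers from a defensive bite may outlast the wounds. Photograph any and have them identified. Then skin the upper neck and shoulders. Hemorrhagic talon punctures indicate eagle predation, while eagle feathers in the mouth make it probable if no other killer is indicated. Leave feeding damage alone as undetermined. These signs have unknown error rates, so compare assignments with field records.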